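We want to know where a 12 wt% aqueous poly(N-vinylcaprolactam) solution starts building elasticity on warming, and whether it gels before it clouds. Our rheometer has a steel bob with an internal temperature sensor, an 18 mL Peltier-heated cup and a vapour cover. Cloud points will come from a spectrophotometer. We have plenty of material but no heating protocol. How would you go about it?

Follow the heat: it has to pass through the thing you're studying to reach the thing that measures it. A thermometer downstream of its sample tends to report an earlier, cooler state, increasingly so as heating speeds up.

Your bob could therefore log the onset too low, while a quickly heated cuvette may put clouding too high. Together they could create an apparent gap between the two events. Fast cup-and-bob ramps can read low with poly(N-isopropylacrylamide), though sensor lag is only a proposed cause and other labs report mixed results. Treat it as something to test with your polymer.

Start at 5 rad/s and 0.2 °C/min, then repeat at 0.5, 1 and 2 °C/min with fresh loadings. Use only the slow rates whose onsets agree, and compare the display with a thermocouple in the liquid. Check the cloud point's rate dependence separately. Finally, a G′ upturn may signal only a pre-gel state, so claim gelation before clouding only if isothermal sweeps show a frequency-independent tan δ below the cloud point.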